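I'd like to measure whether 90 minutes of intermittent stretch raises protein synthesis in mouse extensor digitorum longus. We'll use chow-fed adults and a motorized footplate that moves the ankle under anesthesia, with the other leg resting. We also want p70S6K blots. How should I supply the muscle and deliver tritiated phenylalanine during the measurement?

Whenever you ask tissue to build more, consider its supplies, because an incomplete substitute for its normal surroundings can cap output. That is probably why isolated muscle needs high-glucose DMEM for this measurement. In Krebs-Henseleit buffer, even with glucose and amino acids, stretch activates mTOR without detectably raising synthesis.

That problem requires an artificial bath, however, and you have none. Your muscle stays in a fed animal, served by its own circulation, as is the control leg.

Use the standard intravenous flooding dose of labeled phenylalanine, with no extra nutrients. Inject near the end of stretching, freeze both muscles about ten minutes later, and calculate synthesis from protein-bound label and free phenylalanine specific activity.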